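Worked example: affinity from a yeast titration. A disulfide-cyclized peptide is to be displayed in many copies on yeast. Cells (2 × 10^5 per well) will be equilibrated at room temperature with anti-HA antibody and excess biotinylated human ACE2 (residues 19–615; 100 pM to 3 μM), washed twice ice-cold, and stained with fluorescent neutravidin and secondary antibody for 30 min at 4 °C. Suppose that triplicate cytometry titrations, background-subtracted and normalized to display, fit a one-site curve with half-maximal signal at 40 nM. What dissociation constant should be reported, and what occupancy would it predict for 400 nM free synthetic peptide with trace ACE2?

The midpoint equals the dissociation constant if binding is monovalent, free ACE2 is close to the amount added, and signal is proportional to equilibrium occupancy.

Avidity deserves consideration because a dimer could bridge neighbouring peptides and tighten the apparent affinity considerably. However, ACE2 dimerizes mainly through its collectrin-like neck domain, which lies beyond residue 615. This construct is essentially monomeric, and tetravalent neutravidin arrives only after free ACE2 has been removed.

Depletion is also small. Roughly 5 × 10^4 peptides per cell gives 10^10 sites per well, or about 0.2 nM in an assumed 100 µL, far below the midpoint.

Some ACE2 may dissociate during washing and staining. Cold slows this, and first-order loss removes about the same fraction at each concentration, lowering the plateau without appreciably moving the midpoint.

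The value to report is therefore a dissociation constant of about 40 nM, measured by yeast display at room temperature. With trace ACE2, predicted occupancy at 400 nM free peptide is 400/(400 + 40), or about 91%, assuming the synthetic peptide has the same disulfide and binds as the displayed form does.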